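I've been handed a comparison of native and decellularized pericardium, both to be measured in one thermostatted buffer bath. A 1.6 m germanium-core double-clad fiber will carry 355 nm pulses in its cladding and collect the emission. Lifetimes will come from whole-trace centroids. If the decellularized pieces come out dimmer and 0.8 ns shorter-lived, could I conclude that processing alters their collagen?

Most people would ask about temperature or pH, but the shared bath matches both. My concern is that the light crosses another optically active material, whose effects will be recorded as the sample's. In imaging through a mouse's skull, changing absorption by blood can similarly pass for neural activity.

Here the intruder is fiber fluorescence. Dimmer tissue gives it a larger share, and five extra percentage points would supply my entire 0.8 ns. I could be reporting damage where only brightness differs.

Fortunately, the fiber glows mainly at its launch end, so its burst leads the tissue pulse by a round trip, about 16 ns. I'll gate from the valley, keeping the full rising edge and five to seven lifetimes, and check that saline is flat there. Then I'll back away from a native piece until it's equally dim. Its gated lifetime should hold, and only then will I attribute a surviving difference to the tissue.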